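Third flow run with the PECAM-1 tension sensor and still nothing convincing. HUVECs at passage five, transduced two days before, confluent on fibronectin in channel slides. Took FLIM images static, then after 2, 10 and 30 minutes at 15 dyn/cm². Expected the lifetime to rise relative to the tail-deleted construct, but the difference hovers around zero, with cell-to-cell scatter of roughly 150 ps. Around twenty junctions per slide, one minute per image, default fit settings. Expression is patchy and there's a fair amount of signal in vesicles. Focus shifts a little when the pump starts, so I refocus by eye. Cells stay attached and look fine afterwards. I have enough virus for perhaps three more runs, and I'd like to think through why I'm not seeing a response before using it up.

My best bet is that a small response is buried in measurement noise. With 150 ps scatter and twenty junctions per construct, the standard error on the difference is about 50 ps, so I could easily miss a real shift.

Before using more virus, I'll reanalyse what I have. Vesicles dilute the junctional signal, so I'll mask them out, pool each junction's photons, aiming for at least 10,000, and fit with a measured instrument response. If the scatter shrinks, analysis was the problem. If lifetime tracks brightness, I'll suspect background in dim cells or intermolecular FRET in bright ones and keep a narrow expression range.

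I'll also compare each construct with its own static value, since a truncated control doesn't always mark zero force. The tail-deleted one should localise like the sensor and hold steady under flow. If both shift together, I'll suspect an artefact.

Refocusing by eye could add more noise, so I'll use focus lock, damp the pump and practise on untransduced cells. Then I'll spend one run following the same junctions before and during flow, with both constructs at 37 °C and a no-flow series to reveal bleaching and drift. One well-sampled time point beats three thin ones. I'll finish with a Rho-kinase inhibitor, which should shorten the sensor's lifetime if myosin is loading it.

The other possibility is that the cells aren't loading the sensor. I'll use earlier-passage cells, confluent for two to three days, and check ERK phosphorylation after ten minutes of flow. If that fails, I'll fix the culture or flow rig first. If it works and precise paired measurements stay flat, the next run gets endogenous PECAM-1 knockdown, targeting the 3′ UTR to spare the sensor.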